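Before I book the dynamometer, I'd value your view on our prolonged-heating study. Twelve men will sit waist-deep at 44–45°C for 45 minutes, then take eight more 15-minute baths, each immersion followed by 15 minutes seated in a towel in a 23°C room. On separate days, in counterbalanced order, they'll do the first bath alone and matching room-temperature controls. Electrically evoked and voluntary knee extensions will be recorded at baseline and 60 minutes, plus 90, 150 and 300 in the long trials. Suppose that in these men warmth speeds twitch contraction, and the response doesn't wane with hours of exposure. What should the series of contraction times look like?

The obvious expectation is a drop followed by a plateau. Warm muscle handles calcium and cycles its cross-bridges faster, so the twitch reaches its peak sooner. If that response doesn't wane, contraction time should be shorter at 60 minutes and stay short for as long as the quadriceps stay warm.

What could undo that is the time out of the water. If the muscle cooled substantially between baths, or you tested at different points in the heating cycle, the series could rise and fall for purely thermal reasons. So let me lay out the clock. The first bath ends at 45 minutes and its rest ends at 60. Each further cycle takes 30 minutes, so the relevant later baths end at 75, 135 and 285. Your tests at 60, 90, 150 and 300 therefore all fall 15 minutes after an immersion, which makes them comparable.

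Is 15 minutes long enough to lose the heat? Skin cools quickly, but the thigh is a large mass, it is sitting in still air at 23°C, and it is being supplied with warmed blood. Deep muscle takes the better part of an hour or more to return to baseline, so most of the rise should remain. The later baths are shorter, but they only need to replace what was lost during each rest. Muscle temperature may drift a little as that balance settles, though not enough to erase the effect.

The straightforward expectation holds. Contraction time should fall from baseline to 60 minutes by a similar amount in both heated trials, since they are identical up to then. In the long trial it should stay at roughly that shortened level at 90, 150 and 300 minutes. The controls should stay near baseline, or lengthen slightly as the resting legs cool.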